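It is easy to read a gene cluster's absence from a deeply sequenced bacterial genome as absence from the bacterium. At extreme GC content, however, assemblies built first from short reads can omit real clusters, possibly because of library bias or collapsed repeats. Independent long-read assembly can reveal them. In general, a method's consistent failures resemble true absences.

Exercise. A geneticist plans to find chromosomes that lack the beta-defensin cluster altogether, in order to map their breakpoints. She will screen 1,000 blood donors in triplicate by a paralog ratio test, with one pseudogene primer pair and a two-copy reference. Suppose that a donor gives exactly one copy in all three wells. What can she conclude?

Solution. She can say that one copy amplifies. As with the assembly, absence is being inferred through a single route of recovery, with the primers in place of the short reads. A primer-site variant, to which pseudogenes are prone, can abolish amplification of one copy. A donor with one cluster on each chromosome would then read exactly one in every well, and she would hunt for breakpoints that don't exist.

She should record "1 detected, 2 not excluded", and seek her equivalent of long reads: multiplex ligation-dependent probe amplification across the repeat, or two more ratio tests with different primer sites and references. A true deletion should give one throughout. If the other markers give two, she should amplify from outside the original primer sites, then clone and sequence, expecting a variant in about half the target clones.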